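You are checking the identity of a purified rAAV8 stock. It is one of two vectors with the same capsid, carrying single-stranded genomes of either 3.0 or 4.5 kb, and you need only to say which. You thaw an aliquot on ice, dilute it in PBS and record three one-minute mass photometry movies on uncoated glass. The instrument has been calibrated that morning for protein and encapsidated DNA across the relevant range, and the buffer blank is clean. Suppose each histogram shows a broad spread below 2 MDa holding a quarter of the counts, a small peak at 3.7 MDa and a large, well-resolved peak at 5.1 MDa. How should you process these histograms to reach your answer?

Start with what the two candidates should weigh. An empty AAV8 capsid is about 3.7 MDa, and single-stranded DNA adds roughly 0.31 MDa per kilobase. A 3.0 kb genome therefore gives a particle near 4.6 MDa, while a 4.5 kb genome gives one near 5.1 MDa. You need to distinguish values about half a megadalton apart.

Mass photometry ordinarily converts scattering into mass using protein standards, and DNA inside a capsid need not scatter just as protein does. That could matter here, but the morning's calibration covered both materials over the relevant range. The small peak also sits where empty capsids belong, which argues against a scale error large enough to confuse the candidates.

The spread below 2 MDa looks more troubling, since it holds a quarter of the counts. With a clean blank, it probably comes from the sample, perhaps as free protein, capsid fragments or released DNA. But particles are weighed individually, so light events do not drag down the position of a distant peak. They would matter for purity, which you are not measuring. Severe crowding could distort the measurements, but a well-resolved main peak speaks against that.

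Uncoated glass might capture some particles more readily than others. That would chiefly alter peak heights, whereas your answer rests on positions. Could the shorter vector have packaged extra DNA and reached 5.1 MDa? Two complete copies would exceed the capsid's normal capacity, and partial extras should leave a broader distribution with a substantial population near 4.6 MDa. Nothing like that is described.

So process the histograms in the usual way. Leave the material below 2 MDa out of the fit, fit a Gaussian to each capsid peak in each movie, subtract the empty position from the full position, and average the three differences. The stated values give 1.4 MDa of DNA, or about 4.5 kb. Report the stock as the 4.5 kb vector. With only these two candidates and three agreeing movies, I am very confident of that assignment.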